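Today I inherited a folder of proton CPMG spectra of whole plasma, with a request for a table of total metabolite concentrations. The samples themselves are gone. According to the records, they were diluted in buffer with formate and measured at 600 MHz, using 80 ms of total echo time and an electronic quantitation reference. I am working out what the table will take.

Areas alone will leave me short, because CPMG hides protein-bound signal. Fortunately, rapid exchange leaves a matching broadening, so I can estimate totals from these files.

I need protein-free standards with the same buffer, temperature and apodization. In every spectrum, I will measure how much each metabolite's half-height linewidth exceeds its standard's, in Hz, then deduct formate's corresponding excess, which reflects shimming. Calling the result B, I will multiply the visible concentration by about 1 + 0.567 × B. I cannot rescue slowly exchanging compounds or peaks that have disappeared.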